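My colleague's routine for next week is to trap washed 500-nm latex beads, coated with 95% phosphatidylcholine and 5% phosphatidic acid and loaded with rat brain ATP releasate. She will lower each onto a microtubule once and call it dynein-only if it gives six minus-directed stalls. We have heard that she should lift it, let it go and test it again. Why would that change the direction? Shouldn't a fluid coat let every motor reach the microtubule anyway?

The cause is unsettled, but the behavior is established. Despite their fluid coat, these beads usually pull one way throughout a placement, and about half show the opposite activity after one release and return. Her routine would therefore label many mixed beads as dynein-only.

One possibility is that only motors in a small contact patch reach the track, and a freed bead rotates to present others. Another is that the first team to engage shuts out its opponent until lifting resets the contest. She does not need to choose between them, because retesting works under both.

After noting the direction on a polarity-labeled microtubule, she should raise the bead clear of both track and coverslip, briefly turn off the trap, and catch the same bead again. A few seconds later she should record on the same microtubule. Her six stalls amount to one trial, and a bead that stays minus-directed on the second may still carry kinesin.

I recommend that she score reversing beads as mixed, give the others several further placements, and report persistent ones as "only dynein activity seen," with the placement count.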